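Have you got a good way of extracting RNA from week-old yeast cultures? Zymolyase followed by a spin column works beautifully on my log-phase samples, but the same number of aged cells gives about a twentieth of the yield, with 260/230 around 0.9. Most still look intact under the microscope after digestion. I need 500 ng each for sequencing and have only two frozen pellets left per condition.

I'd switch to bead beating in acid phenol or TRIzol, followed by a column cleanup. Stationary-phase walls resist zymolyase, and your intact cells say that most of the RNA never got out. The low 260/230 is probably ordinary guanidine carryover made prominent by dilute RNA, perhaps with some storage carbohydrate.

Before touching the remaining pellets, practice on a spare culture of the same strain, ideally a week old, using the same cell number.

- Add 1 mL TRIzol directly to the frozen pellet, up to roughly 10 OD units, with about 300 µL of acid-washed 0.5 mm glass or zirconia beads in a screw-cap tube with an O-ring.
- Beat for five rounds of 45 seconds at about 6 m/s, cooling on ice between rounds. On the practice sample, check breakage with a parallel tube in buffer, aiming for at least 80% broken cells.
- Leave for five minutes at room temperature, add 200 µL chloroform in the hood, shake, and spin at 12,000 g for 15 minutes at 4 °C.
- Take the aqueous phase, add ethanol as your kit specifies, and load the column. Treat with DNase on the column.
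- Add an extra ethanol-based wash, spin dry, and elute in 20 to 30 µL if your column permits it.

If you have no bead beater, use hot acid phenol: 400 µL each of TES buffer and acid phenol at 65 °C for an hour with frequent vortexing, followed by chloroform extraction and cleanup. Adding beads helps with old cells.

Once the trial works, process one pellet per condition and keep the second in reserve, saving the debris and organic phase until you know the yield. Quantify by Qubit, since absorbance is unreliable at low concentrations. Aged cells really do contain several-fold less RNA, but 500 ng should be attainable from a few OD units. Inspect the electrophoresis trace as well as the RIN, and extract any log-phase comparators the same way.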